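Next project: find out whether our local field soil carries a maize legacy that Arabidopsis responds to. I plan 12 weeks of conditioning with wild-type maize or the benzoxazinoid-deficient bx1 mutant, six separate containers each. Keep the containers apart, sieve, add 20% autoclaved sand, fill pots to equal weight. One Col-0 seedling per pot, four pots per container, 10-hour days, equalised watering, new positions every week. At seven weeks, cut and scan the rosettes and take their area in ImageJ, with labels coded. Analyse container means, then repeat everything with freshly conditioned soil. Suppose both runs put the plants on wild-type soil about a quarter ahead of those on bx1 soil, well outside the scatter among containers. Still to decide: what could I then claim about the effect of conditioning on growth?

The straightforward reading is that the genotype of the previous maize crop changes the soil in a way that affects Arabidopsis growth.

What could undo this is a chance difference between containers or positions being mistaken for a treatment effect. One unusually good container could do that if its pots were counted as independent. Here, though, there are six separately conditioned containers per genotype, the analysis uses their means, and the gap is well outside their scatter. Pot filling and watering are matched, positions change weekly, and scoring is blind. An accident would also have to recur, in the same direction and at about the same size, in freshly conditioned soil. That is very unlikely.

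The reading holds. I could claim that, in our field soil and under these conditions, conditioning with wild-type maize gives Col-0 rosettes about 25% larger in area at seven weeks than conditioning with bx1, reproducibly across two runs. I will report each run's effect with a confidence interval from the container means, and describe it as a soil legacy that depends on maize genotype.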